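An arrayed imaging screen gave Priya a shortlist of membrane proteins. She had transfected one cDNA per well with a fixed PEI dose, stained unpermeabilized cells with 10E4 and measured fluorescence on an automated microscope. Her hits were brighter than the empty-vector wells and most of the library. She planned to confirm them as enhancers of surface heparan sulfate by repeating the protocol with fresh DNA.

An identical repeat would preserve an ambiguity. PEI promotes internalization of heparan sulfate proteoglycans, so the whole plate may have a lowered baseline. Proteins that counteract this loss would rank as hits alongside true enhancers, however uniform the dispensing.

Priya should make Lipofectamine the primary confirmation reagent. Each plate needs hits, vector and a control membrane protein under both reagents, plus untreated wells, all stained together. She must first establish that lipid-treated vector wells match untreated wells, and move to electroporation if they do not. A probe that does not bind heparan sulfate should show similar surface expression with either reagent.

Using median cell intensity minus background, she can calculate R = hit / vector and then log(R with PEI) − log(R with lipid). Confidence intervals should come from independent transfections, since image fields are not replicates.

Hits exceeding vector and untreated wells with both reagents are supported as enhancers. Those that only approach untreated brightness under PEI are possible protectors. Protection has little precedent, so she cannot predict how many will fall into that group.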